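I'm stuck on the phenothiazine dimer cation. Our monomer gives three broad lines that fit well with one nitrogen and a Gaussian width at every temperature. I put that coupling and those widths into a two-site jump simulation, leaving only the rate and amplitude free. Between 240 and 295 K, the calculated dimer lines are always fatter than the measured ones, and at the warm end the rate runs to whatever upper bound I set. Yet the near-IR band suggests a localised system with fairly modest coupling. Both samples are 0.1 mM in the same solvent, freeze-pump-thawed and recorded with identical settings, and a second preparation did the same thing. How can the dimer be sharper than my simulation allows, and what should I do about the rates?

Most likely your monomer width is largely unresolved proton hyperfine structure, which the simulation treats as fixed. In the dimer, hopping averages those couplings just as it does the nitrogen coupling. At fast exchange you have twice as many protons with half the coupling, so their Gaussian envelope narrows by a factor of √2. Your model can't do that, so it drives the rate to the bound.

This is compatible with the near-IR band, because a localised ion hopping at 10⁹ per second or faster can look averaged by EPR.

The quickest check is to simulate the warmest spectrum with two equivalent nitrogens at half the monomer coupling and a free width. A width around 0.7 times the monomer's supports this explanation. A width nearer the monomer's would not rule it out or establish fast exchange, because broadening from a finite hopping rate can offset the narrowing. Then I would refit as follows:

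- Put the ring and N-substituent protons explicitly into the exchange model, preferably with couplings from monomer ENDOR. Otherwise start from DFT couplings scaled to reproduce the monomer envelope, bearing in mind that DFT can misplace spin. A few effective groups with the same second moment will usually do.
- Refit the monomer with those protons at each temperature, and transfer only the small residual width to the dimer. The old width would count the protons twice.
- Fit all temperatures with shared couplings, and plot the misfit against fixed log k at each. Where it flattens towards high rates, report only a lower limit.

Discard the present rates, including the cold ones, since the excess width biases them too, probably upwards. Simply freeing the Gaussian width is a poor final model because it trades off against the rate.

If a mismatch remains, the monomer may be broadened by self-exchange with leftover neutral compound, so try dilution or more complete oxidation. The bridge may also change the spin distribution, which a monomer bearing the bridge substituent would reveal.

Should most spectra prove to be in the fast limit, go colder, for example to about 185 K in dichloromethane, watching for broadening from slow tumbling. Failing that, estimate rates by Marcus-Hush analysis of the near-IR band and check them against the EPR limits.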